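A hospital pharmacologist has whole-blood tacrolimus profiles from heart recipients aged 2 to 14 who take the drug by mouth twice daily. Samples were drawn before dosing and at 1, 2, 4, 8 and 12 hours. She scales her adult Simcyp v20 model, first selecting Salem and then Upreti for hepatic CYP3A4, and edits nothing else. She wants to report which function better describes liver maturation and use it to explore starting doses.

**Question 1. Can her two runs show which liver function is better?**

They cannot, because the gut changed too. Salem loads an intestinal curve that rises towards adult levels, and Upreti loads no intestinal ontogeny. Only about a fifth of absorbed tacrolimus survives the gut wall, so halving gut activity nearly doubles AUC. Default Upreti can overpredict children's exposure roughly twofold without the liver function being at fault.

**Question 2. What should she do instead?**

Above all, she should compare the liver functions under identical, explicitly entered gut settings. After noting the defaults, she runs both with the maturing gut curve, both with a flat one, and both with the hepatic Upreti parameters copied into the intestine. CYP3A5 ontogeny stays the same throughout.

She then exports hepatic and intestinal abundance, the fraction escaping gut metabolism and clearance by age, confirming that extra enzyme in either organ reduces AUC.

For each child's AUC, Cmax and trough, she finds FE = predicted/observed. Because sampling is sparse, she reads predicted Cmax at the time of the measured peak. Bias is 10^mean(log10 FE). Absolute average fold error is 10^mean(|log10 FE|), which is acceptable up to 2 and good up to 1.25. Finally, she regresses FE on age and favours a combination with small errors and almost no slope.

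**Question 3. If Upreti in both organs fits best, what may she conclude?**

She may treat it as a working model. It can bring AUC close to observed values, but its support is narrow, does not cover genotypic high metabolisers, and is inconsistent across labs. She must check it in her own patients, particularly at trough, where predictions may run about a fifth low. Fit does not establish biology, and intestinal mRNA and protein evidence conflict. If the liver ranking reverses between gut curves, she should state that her oral data leave hepatic maturation unidentified.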